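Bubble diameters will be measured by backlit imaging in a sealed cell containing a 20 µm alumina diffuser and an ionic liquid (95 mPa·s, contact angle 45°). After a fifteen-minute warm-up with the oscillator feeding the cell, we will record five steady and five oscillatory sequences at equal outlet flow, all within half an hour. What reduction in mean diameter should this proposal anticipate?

The forecast depends on the warm-up, which applies the treatment before the reference has been measured. Preparation of that kind can leave an apparatus in a partly treated state, so that the comparison captures only the portion of the effect that switches off promptly.

Here the diffuser retains the change, probably because reverse pulses wet and constrict its pores. Expect your steady bubbles to be about 25–45% smaller than an unexposed diffuser would give, although that range comes from just one apparatus. For illustration, if oscillation halves the diameter and the warm-up cuts the reference by a third, you will report a 25% reduction when the full figure is 50%. I cannot predict your exact value, but it will be too low, even if all five steady sequences agree.

Please warm up under steady flow, starting from a clean, dry diffuser, and isolate the cell while tuning. Finish all the steady sequences before admitting any oscillation, spacing them over a period comparable to the oscillatory block so that drift can be estimated. Adding a rest after the present warm-up is no substitute, because the memory lasts around 30 minutes and may persist until drying. Calculate the reduction only against steady bubbles recorded before the first pulse.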